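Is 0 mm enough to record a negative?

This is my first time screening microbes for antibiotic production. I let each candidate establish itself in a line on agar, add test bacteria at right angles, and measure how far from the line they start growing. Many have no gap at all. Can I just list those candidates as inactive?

Check the rest of each streak first. Bacteria sometimes grow right beside an active producer but are inhibited farther away. Klebsiella pneumoniae can do this against Streptomyces on ISP7, though its frequency elsewhere is unknown.

Swab the indicator evenly, so that running out of inoculum cannot fool you, and compare the full streak with an identically prepared plate lacking the producer. Record where any thin or bare stretches begin and end, and keep those candidates for retesting. List a candidate as inactive under your conditions only when growth matches the control from end to end.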